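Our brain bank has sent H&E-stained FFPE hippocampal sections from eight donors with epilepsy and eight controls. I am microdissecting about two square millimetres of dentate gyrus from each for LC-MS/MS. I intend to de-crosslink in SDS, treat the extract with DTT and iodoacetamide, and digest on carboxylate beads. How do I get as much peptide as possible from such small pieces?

Wash the proteins on the beads before they meet DTT or iodoacetamide. Adding these to an H&E extract can forfeit as much as four fifths of your peptide, even if you wash afterwards. Cleaning first brings recovery close to that of unstained tissue. Eosin is probably responsible, although that is unproven.

De-crosslink in plain 2% SDS, 300 mM Tris, pH 8. Shake the cleared extract for 10 minutes with 200 µg of beads and 2.5 volumes of acetonitrile. Rinse twice in 70% ethanol and once in acetonitrile, then resuspend in 80 µL of 50 mM ammonium bicarbonate.

At this point, apply 10 mM DTT at 50 °C, cool, and apply 20 mM iodoacetamide at 22 °C in darkness, each for 45 minutes. Use 1:50 trypsin overnight at 37 °C and again for four hours. Acidify to 1% formic acid, rebind in 95% acetonitrile for 10 minutes, wash with acetonitrile and elute in 2% DMSO.

Support for this is still thin, so rehearse both orders on spare stained and unstained sections, comparing fluorometric peptide yield per area.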